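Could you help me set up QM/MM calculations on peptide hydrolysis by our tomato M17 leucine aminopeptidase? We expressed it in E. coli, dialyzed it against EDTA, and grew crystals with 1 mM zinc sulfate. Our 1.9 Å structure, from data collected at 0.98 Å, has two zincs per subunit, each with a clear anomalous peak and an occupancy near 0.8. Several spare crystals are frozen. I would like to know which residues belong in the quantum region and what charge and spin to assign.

Crystals like yours contain whatever metal the enzyme acquired in the host and failed to release, plus whatever entered later. An M17 enzyme can keep manganese at both sites through EDTA and added zinc, although how often is unknown. Mn²⁺ has 23 electrons against 28 for Zn²⁺, so it would refine as zinc at about 0.8 occupancy. It also gives an anomalous peak at 0.98 Å. Since high-spin Mn²⁺ has five unpaired electrons and Zn²⁺ has none, settle the element before computing anything.

1. Back-soak a spare crystal in metal-free solution and record its X-ray fluorescence. Look for manganese at 5.90 keV and zinc at 8.64 keV.

2. Collect from that crystal at 0.98 and 1.305 Å, spanning the zinc edge at 1.283 Å. Keep Friedel mates separate.

3. Calculate two anomalous difference maps using refined model phases and one resolution cutoff.

4. At each site, divide the 1.305 Å peak by the 0.98 Å peak. This is the key comparison: expect about 0.2 for zinc and 1.6 for manganese. Intermediate values may mean a mixture. Calibrate against visible sulfur peaks, because the datasets differ in noise.

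5. Name the element using the spectrum, since iron, cobalt, nickel, and copper peaks also rise. If several candidates remain, bracket their edges, such as manganese's at 1.896 Å.

6. Refine that element with its own scattering factors, using about 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Refine each occupancy separately if needed, and check for flat residual density and B-factors like those of the ligands.

Then build the quantum region from both metals, their ligands, the bridging water or hydroxide, the substrate, and nearby catalytic groups. Set charge and spin accordingly, considering spin coupling if both ions are manganese. The calculation will describe the crystallized form, and the cofactor in the plant needs separate evidence.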